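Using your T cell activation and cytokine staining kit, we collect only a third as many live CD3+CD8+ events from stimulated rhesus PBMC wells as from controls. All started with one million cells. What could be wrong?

My best bet is that stimulation has lowered surface CD3 and CD8, moving cells outside your gate. Compare total live lymphocyte counts in your existing files. If they are similar, widen the gates, including scatter, and next time stain CD3 after permeabilization with rhesus-reactive SP34-2.

If dead cells and debris have increased instead, suspect overstimulation. Rest thawed cells overnight, limit stimulation to four to six hours, and titrate the stimulant downward.

If total events have fallen without more death, activated cells are probably clumping or sticking. Use polypropylene plates, incubate with 2 mM EDTA for 10 to 15 minutes, and pipette thoroughly before staining. Counting beads will confirm whether recovery improves.

Hold off reporting cytokine percentages meanwhile, since the missing cells may be your strongest responders.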